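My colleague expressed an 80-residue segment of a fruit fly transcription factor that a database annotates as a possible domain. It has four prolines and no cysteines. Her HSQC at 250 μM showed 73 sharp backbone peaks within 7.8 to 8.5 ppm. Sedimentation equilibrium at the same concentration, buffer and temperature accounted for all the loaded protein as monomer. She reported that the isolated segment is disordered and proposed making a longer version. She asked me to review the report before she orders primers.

Her interpretation holds. The thing to consider with any poorly dispersed HSQC is whether folded molecules have assembled into particles too large to give visible core resonances. That is a real concern when many peaks are missing or the particle size is unknown, and it warrants a repeat at low concentration with CHAPS.

Here the centrifuge has already answered the question, because the protein is monomeric under the NMR conditions. The peak count agrees. Eighty residues, less four prolines and the amino terminus, predict 75 signals, and ordinary overlap easily explains the two she lacks. A detergent series would consume days of instrument time without changing the decision.

I recommend that she proceed. She should align the segment with its homologs, extend the ends to include any conserved or predicted structural elements, and check whether the family requires a cofactor. With no cysteines, disulfide scrambling needs no attention. She can then look for dispersion in the longer protein's HSQC, bearing in mind that this region may also be naturally disordered.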